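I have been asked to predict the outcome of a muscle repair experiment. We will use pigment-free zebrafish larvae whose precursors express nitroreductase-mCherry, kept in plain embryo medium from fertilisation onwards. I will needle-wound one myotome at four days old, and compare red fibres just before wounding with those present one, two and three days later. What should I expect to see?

The obvious worry is pigment gathering over the wound and hiding fibres, but these fish have none.

What makes me hesitate is inferring a cell's fate from a protein that could outlast it. That goes wrong when many labelled cells die and their neighbours collect the contents. After ablation in this kind of line, injured fibres can go red for a short while without fusing with anything, probably by absorbing spilled mCherry.

But my larvae never meet metronidazole. Nitroreductase does not ablate cells without its prodrug, and wounding alone does not produce that artefact.

I therefore expect lasting new red fibres at the wound from about one to two days, perhaps later if the wound is large. I will count the increase over the starting image in the ordinary way, and read it as precursor contribution to repair.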